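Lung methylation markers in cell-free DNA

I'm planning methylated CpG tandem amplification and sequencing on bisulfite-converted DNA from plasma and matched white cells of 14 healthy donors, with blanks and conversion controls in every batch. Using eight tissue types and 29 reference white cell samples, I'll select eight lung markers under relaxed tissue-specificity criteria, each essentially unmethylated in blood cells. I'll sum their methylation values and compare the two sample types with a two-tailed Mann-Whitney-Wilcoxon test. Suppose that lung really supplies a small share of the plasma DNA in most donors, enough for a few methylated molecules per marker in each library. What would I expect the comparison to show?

A lung fragment must first leave a dying cell, reach the blood and survive clearance. It can then be lost in extraction, broken by bisulfite, or missed because it is too short to hold the priming site and enough sequence to map. These losses are substantial, but the supposition of a few methylated molecules per marker in each library already allows for them. Eight markers would give roughly 15 to 40 molecules per donor, with counting noise of about 15 to 25%. White cell DNA should give very few. Unconverted DNA could mimic methylation, but several sites on one molecule would have to escape together, and the conversion controls make a background of that size unlikely.

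Other molecules can join the count along the way. Relaxed specificity allows some markers to be methylated in another tissue, and liver matters most because it generally supplies more plasma DNA than lung does. Even partial methylation there could provide an appreciable share of the score. This would widen the difference from white cells, so it limits attribution to lung without threatening the direction of the result.

At the summing step, one aberrant marker could dominate. To create the difference, however, it would need to be raised in plasma across most donors while the other seven contributed almost nothing. That conflicts with the supposed signal at each marker. To erase the difference, it would need a white cell background comparable to the whole lung signal, which selection against 29 reference samples makes unlikely.

The summed score should therefore be low but clearly higher in plasma, with white cells near zero and a significant two-tailed test, probably well below 0.01 if most donors separate. Ignoring the pairing should cost little with such a gap. The result would be consistent with a small lung contribution, although the score would not itself measure the lung fraction.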